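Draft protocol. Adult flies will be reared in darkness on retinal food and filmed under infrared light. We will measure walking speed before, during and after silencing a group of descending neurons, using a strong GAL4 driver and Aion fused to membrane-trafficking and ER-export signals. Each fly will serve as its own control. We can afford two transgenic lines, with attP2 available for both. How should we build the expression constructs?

Comments. The protein has been engineered to reach its destination more efficiently, and the design needs it to be harmless until triggered. Such an improvement reduces how much has to be made. Choosing maximum output as well can overshoot and alter the supposedly untreated state.

Here that state is the first walking measurement. If these neurons are already impaired, light will have less function to remove, and you may underestimate their contribution to walking. Using each fly as its own control would hide the problem.

In larval nociceptive interneurons, this version of Aion disturbs baseline behaviour from 20×UAS, although 5×UAS suffices for inhibition. The cause is unknown, and in adult descending neurons the defect is only a suspicion, so use your two lines to settle it.

1. Make a 5×UAS line in pUAST-attB and a 20×UAS line, both at attP2. As a precaution, omit translational boosters such as Syn21.
2. Before any activating light, compare the walking of dark-reared, retinal-fed flies from each cross with parental and no-retinal controls.
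3. Test silencing and reset in lines that pass. A response to light doesn't excuse an abnormal baseline.
4. Prefer 5×UAS. Use 20×UAS only if the weaker line silences inadequately and both walk normally in darkness.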